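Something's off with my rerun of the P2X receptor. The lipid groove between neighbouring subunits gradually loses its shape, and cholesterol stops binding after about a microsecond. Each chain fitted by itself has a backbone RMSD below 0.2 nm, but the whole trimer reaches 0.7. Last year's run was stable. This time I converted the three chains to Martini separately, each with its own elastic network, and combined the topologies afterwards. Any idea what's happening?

You have almost certainly lost the elastic bonds between subunits. Converting the chains separately gives each a network that holds its own fold, but leaves the interfaces to Martini's nonbonded interactions, which often can't maintain the packing. The subunits then slide or tilt as rigid bodies, which explains the low chain RMSDs, the high trimer RMSD and the loss of a groove built from two chains.

The quickest check is last year's topology. If it has one molecule type for the trimer, with elastic bonds joining beads from different chains, that's your difference. Also make sure the trimer is whole across periodic boundaries before fitting, since that can inflate the RMSD, although it wouldn't explain the lost binding.

To fix it, convert the original assembled trimer in one go. In martinize2, use -merge A,B,C with -elastic and -eunit molecule, because -eunit chain would recreate the problem. Match last year's force field version and network settings, or use 500 to 700 kJ/mol/nm² with a 0.9 nm upper cutoff. Confirm that the output has bonds across all three interfaces, then rebuild and equilibrate, since the drifted frames are a poor starting point.

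Run three repeats of 2 to 3 µs before committing to production, tracking trimer RMSD, a couple of distances across each groove, and cholesterol occupancy. The RMSD should level off near last year's value, and the three equivalent grooves should converge with longer sampling. I wouldn't use the faulty run for binding statistics, even its first microsecond, as the drift was gradual.

If last year's chains turn out to be unlinked too, look for backbone position restraints in that run, then compare the starting structures, as open P2X states can have loosely packed transmembrane helices. Should the groove still deform after merging, add a few bonds between the neighbouring helices or use weak backbone position restraints. Either is reasonable for mapping cholesterol, provided you report that the results describe that one conformation.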